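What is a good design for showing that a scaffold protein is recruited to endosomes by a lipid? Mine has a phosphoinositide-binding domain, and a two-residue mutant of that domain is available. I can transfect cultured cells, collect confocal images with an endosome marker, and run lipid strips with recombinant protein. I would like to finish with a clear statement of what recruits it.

Most people would begin by showing that the double mutant is blank on strips and diffuse in cells, and then say that the first loss causes the second. But a mutant can lose a protein partner along with its lipid, and those two results cannot tell you which loss mattered.

Your most useful step is to split the mutant. Compare wild type, each single and the double for lipid binding and localisation. Then test each for co-immunoprecipitation with candidate partners, both as full-length protein and as isolated domain. Look for variants that lose one activity while keeping the other.

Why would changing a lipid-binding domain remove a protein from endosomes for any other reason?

One domain can support two functions. In cancer cells overexpressing MT1-MMP, TKS5 needs to associate with that protein's cytosolic tail to reach endosomes. R93A in its PX domain breaks the association and abolishes recruitment, although most strip binding survives. R42A abolishes strip binding but keeps the association and most recruitment. PI3P contributes as well. It isn't known whether TKS5 touches the tail directly, or whether other domains share this pattern, so test yours.

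For imaging, segment the endosomes and measure their intensity at comparable expression of scaffold and partner. A punctate-or-diffuse score can overlook modest losses. Treat strips as qualitative, since mutants may separate less cleanly on bilayers.

Next, remove the lipid acutely and follow wild type against a vehicle control. For endosomal PI3P, use the VPS34 inhibitor SAR405 at 6 µM for 15 minutes. A pool that depends on another lipid makes a useful internal control, as TKS5 at invadopodia does.

Finally, if you find a transmembrane partner, test its tail deletion in cells lacking the endogenous version, which can otherwise mask the requirement.

If a mutant binds lipid but fails to localise, look for a partner. Claim both inputs when single mutants, depletion and partner disruption agree. If you stop at the double mutant, state that an intact domain is required and leave the lipid's role unresolved.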